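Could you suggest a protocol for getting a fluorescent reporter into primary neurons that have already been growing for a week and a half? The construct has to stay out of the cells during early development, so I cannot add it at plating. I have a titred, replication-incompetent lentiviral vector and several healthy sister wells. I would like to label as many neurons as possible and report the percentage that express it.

Add fresh hyaluronidase at a final 30 U/mL together with your vector, and leave both on for at least 48 hours. Maturing neurons surround themselves with a hyaluronan-rich matrix that appears to obstruct the particles, so vector alone misses cells you could otherwise label. Polybrene is a poor remedy because it is toxic to neurons.

1. On the day, dissolve bovine testicular hyaluronidase in complete medium at 90 U/mL. Divide the units you need by the lot's activity in U/mg to get the milligrams to weigh.
2. For a final volume of 450 µL, leave 300 µL of conditioned medium, minus the vector volume, in the well.
3. Add 150 µL of warm enzyme stock, then the vector, and rock gently. You need no preincubation or wash.
4. Wait at least two days before returning to one-third medium changes twice weekly.
5. Seven days after transduction, stain for NeuN and calculate the percentage of NeuN-positive cells expressing the reporter. Counting every nucleus would mix glia into your answer.

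Use your sister wells to compare 0, 10 and 30 U/mL, with propidium iodide and Hoechst staining at three and seven days. Expect better coverage without detectable extra death. Resist going higher, since 100 U/mL can injure young cultures and 300 U/mL kills most cells.

Hyaluronan also influences neurites and synapses, and preservation of fine morphology is untested. Compare your readout with and without enzyme, and reduce or omit it if the readout shifts. Then give every experimental group the same treatment.

The evidence is modest and covers treatment at 5–12 days in vitro. The gain diminishes with age, so verify both benefit and survival in anything older. Skip this approach if your question depends on intact perineuronal nets.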